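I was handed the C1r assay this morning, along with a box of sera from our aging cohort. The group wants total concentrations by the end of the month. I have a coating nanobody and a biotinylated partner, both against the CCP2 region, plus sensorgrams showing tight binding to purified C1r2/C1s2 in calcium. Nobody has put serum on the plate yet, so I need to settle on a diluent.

What will my nanobodies actually meet? Serum C1r is packed into C1, including C1q, which those sensorgrams never tested. My epitopes could well be buried. I am tempted to calculate that C1 falls apart at 1:100, but that dilution can still give no signal. I need to remove the calcium holding it together.

I'll add 1 mL of 0.5 M EDTA per 100 mL of calcium-free PBS/Tween/BSA, giving 5 mM, for all sera and standards. Masking is only inferred, so I'll also run both without EDTA and see whether only serum benefits.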